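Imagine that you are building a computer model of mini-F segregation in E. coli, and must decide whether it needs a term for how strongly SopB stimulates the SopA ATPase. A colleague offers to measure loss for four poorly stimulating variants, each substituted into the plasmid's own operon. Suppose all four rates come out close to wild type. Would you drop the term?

Notice where those alleles sit: on the very plasmid being scored. There, poor stimulators cause little extra loss. Express sopAB from a separate plasmid at about tenfold the native level, and they raise loss hundreds of times. So ask your colleague also to put each operon under the lac promoter on pSC101, in cells without LacI, and follow a sopC mini-F lacking sopAB and functional ccdB in minimal glycerol medium. Keep the term, rank the variants with those data, and fit the natural plasmid's stability to the native-locus rates.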